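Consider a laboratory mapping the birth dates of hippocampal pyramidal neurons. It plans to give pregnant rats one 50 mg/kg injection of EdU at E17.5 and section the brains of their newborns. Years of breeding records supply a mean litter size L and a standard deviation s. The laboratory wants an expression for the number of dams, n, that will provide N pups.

Each pregnancy would ordinarily yield L pups, but only a fraction r remains after EdU exposure. Independent litters therefore total nLr on average, with standard deviation about s√n, so roughly 95% assurance requires nLr − 1.645s√n ≥ N. Using breeding records alone assumes r = 1, which can fail above about 25 mg/kg. Since n scales roughly as 1/r, a hypothetical halving doubles the order. Lower the dose first: 10 to 25 mg/kg keeps r near one and labels neurons clearly. That boundary is approximate, so verify r in the earliest litters.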